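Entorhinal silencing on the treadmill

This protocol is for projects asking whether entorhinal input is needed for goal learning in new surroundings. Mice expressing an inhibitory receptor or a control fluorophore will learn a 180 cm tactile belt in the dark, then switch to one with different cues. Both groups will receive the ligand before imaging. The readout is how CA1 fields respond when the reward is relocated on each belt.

The unfamiliar belt in this design is always the mouse's second. One belt preparation is known to yield more reward-following CA1 fields on a second belt even when it has become familiar. If silencing reduces such a rise, it has therefore not necessarily disrupted a response to novelty.

1. Enter belt order in every session record, and keep first and second belts apart in analysis. A label such as "familiar" hides that history.
2. Image 100 laps, move the reward 90 cm, and image 100 more. Only the move reveals what a field is anchored to. Score displacements as spatial (0–15 cm), intermediate (16–74 cm) or goal-linked (75–90 cm).
3. Tabulate the three fractions by mouse, alongside cells without a field in either block. Losing fields can change the fractions too.
4. Pilot a few trained control mice on their first belt and, a day later, on a new one. Other laboratories' outcomes are mixed, so our rig needs its own check. If the fractions are similar, adopt that baseline. If goal following clearly increases, complete the steps below.
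5. Start half of each group on each belt, so that a particular set of cues cannot explain the increase.
6. Retest some mice on their first belt. This shows what an additional day and another reward move do without a belt change.
7. Give a separate cohort about 700 fixed-reward laps per belt before its second-belt test, allowing roughly four days for the second. Protect this cohort if resources are short, because it shows whether the bias outlives newness. It equalises laps per belt, though not overall practice.
8. If training removes the bias, familiarise mice before treating belts as comparable. Otherwise, drop the claim of novelty alone, and report the silencing effect against fluorophore controls at the same belt order and training stage.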